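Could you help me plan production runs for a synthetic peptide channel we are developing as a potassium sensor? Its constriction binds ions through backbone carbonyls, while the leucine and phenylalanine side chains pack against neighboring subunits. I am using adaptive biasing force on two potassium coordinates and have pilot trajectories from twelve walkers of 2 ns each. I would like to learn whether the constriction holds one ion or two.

Spend your allocation on rotamer-specific runs if those packed side chains turn slowly. They need not touch potassium to alter the carbonyls that do. Adaptive biasing force averages over whatever conformations reach each bin, so walkers stuck in different rotamers yield a wrongly weighted mean force. A true two-ion well can vanish even with uniform bin counts.

1. Trace the side-chain dihedrals of each constriction residue, walker by walker. Pick out any that seldom switch or that follow ion loading. The evidence for this effect comes from a chloride exchanger, so your peptide may differ, and rapidly switching dihedrals can stay free.
2. Run a fresh ion calculation for each rotamer, giving all its walkers the same gentle restraint, sufficient to prevent switching. Pool force samples only within that rotamer.
3. Confine the ions to give an empty, singly filled or doubly filled constriction, and compute free energy along the dihedral in each case. Launch from every rotamer and extend runs that disagree.
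4. State your answer per rotamer, since the maps' absolute heights are not comparable. A rotamer that supports two ions should gain population when two are present.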